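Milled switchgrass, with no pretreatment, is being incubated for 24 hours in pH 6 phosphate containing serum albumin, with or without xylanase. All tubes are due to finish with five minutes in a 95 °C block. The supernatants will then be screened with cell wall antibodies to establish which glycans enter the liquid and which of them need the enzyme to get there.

Within its linear range, an antibody reports S = k × R × f, where k is its response, R is glycan released, and f is the fraction remaining dissolved. Heating can greatly reduce f for arabinogalactan and rhamnogalacturonan-I, probably because attached proteins precipitate. When every tube is heated, low f looks exactly like low R.

Therefore, preserve f by icing the digests, centrifuging and filtering cold, and freezing the liquid. The loss is poorly quantified, so compare heated and unheated no-enzyme controls, which share R. Allow heating only where their signals match within replicate variation.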